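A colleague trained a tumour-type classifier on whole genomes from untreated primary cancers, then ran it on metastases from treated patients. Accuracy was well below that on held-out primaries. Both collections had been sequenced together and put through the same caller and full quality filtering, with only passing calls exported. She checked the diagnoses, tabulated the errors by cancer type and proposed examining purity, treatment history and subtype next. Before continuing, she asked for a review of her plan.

Her plan is sound. A different first step would be needed if a model trained on curated mutations had been fed unfiltered calls from another pipeline. In that case, one false substitution recurring in a particular context can cause most of the loss, and it pays to find it among the failed calls and remove it alone. Here, both collections went through the same full filtering. No failed calls reached the classifier, so their removal has nothing to offer. She should go ahead with comparing the cohorts.

1. Keep the model fixed, and confirm that every metastasis is labelled by its tissue of origin. Report separately any cancer types that the model was never taught.

2. Calculate accuracy for each type in both collections, with confidence intervals, since small groups can look poor by chance.

3. Account for the mix of cases. Multiply each type's accuracy in held-out primaries by its fraction of the metastases, and add the products. This gives the accuracy expected if only the mix had changed.

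4. Within each type, compare purity, depth and mutation count between correct and incorrect predictions. Biopsies with little tumour can yield too few true mutations for a reliable answer.

5. Split the cases by prior therapy and by subtype. Some treatments, including platinum drugs, leave real mutations that untreated training tumours lack, and some subtypes may have been scarce in training.

6. Check the leading explanation in metastases that were not used to find it. If she then adds representative cases to training, she should evaluate on separate patients.

These comparisons may not separate treatment from metastatic spread, because the two go together in her collection. Her report should say so, and should give the lower accuracy as the current estimate for patients like these.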